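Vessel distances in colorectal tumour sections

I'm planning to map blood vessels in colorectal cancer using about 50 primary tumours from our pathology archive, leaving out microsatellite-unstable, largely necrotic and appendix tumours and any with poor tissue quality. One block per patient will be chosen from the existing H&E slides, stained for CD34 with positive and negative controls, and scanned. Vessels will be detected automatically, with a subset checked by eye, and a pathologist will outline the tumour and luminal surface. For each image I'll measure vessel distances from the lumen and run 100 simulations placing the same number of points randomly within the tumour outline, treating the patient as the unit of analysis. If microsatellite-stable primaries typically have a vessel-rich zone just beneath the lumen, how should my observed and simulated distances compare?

A pathologist would notice that each tumour is represented by one selected archival block, and might ask whether the pattern could belong only to that selection. For this to happen, blocks would have to be favoured for their superficial vascularity, or staining would have to be consistently stronger near the lumen across many patients.

Neither is likely here. The blocks are chosen on H&E before CD34 staining, and your exclusions concern tumour type and tissue condition. Differences in block age or overall staining strength mainly change the number of vessels detected, which each image's simulations match. Those simulations also share its size and shape, while the controls and visual checks guard against gross detection failure. One block may misrepresent an individual tumour, but across about 50 patients that mostly adds scatter. The exclusions simply define the population as microsatellite-stable primaries that are not largely necrotic.

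Your observed distances should therefore be shorter overall than the simulated ones. Expect an excess of vessels in the bins just beneath the lumen and a relative deficit deeper down, with the observed cumulative curve rising earlier than the random curves. Some tumours will show little shift, particularly if the section is shallow.

Summarise each patient as the observed median distance minus the average simulated median. If the vessel-rich zone is typical, most of those differences will be negative, as will the cohort average.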